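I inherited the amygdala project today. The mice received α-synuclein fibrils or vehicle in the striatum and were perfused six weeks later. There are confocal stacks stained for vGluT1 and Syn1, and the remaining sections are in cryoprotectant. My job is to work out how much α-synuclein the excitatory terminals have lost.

These images form wherever Syn1 can reach residues 91–99. That stretch borders the fibril core, so aggregated protein could be present yet look missing. I therefore need adjacent sections from every mouse stained for vGluT1 and a distant epitope, using Syn9027 (130–140). For each antibody, I will average within mice and calculate intensity loss as 100 × (1 − seeded mean / vehicle mean). Positive counts come second, because they can diverge severalfold even when intensities roughly agree. If both signals fall, I will report depletion, flagging any Syn1-only excess as possible masking.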